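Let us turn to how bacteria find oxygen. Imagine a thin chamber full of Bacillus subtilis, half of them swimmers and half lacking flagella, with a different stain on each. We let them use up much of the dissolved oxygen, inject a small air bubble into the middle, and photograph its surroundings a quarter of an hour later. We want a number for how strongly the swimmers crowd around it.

Ordinarily you divide by the non-swimmers, and that has a flaw when you load cells around a set gel. Cell-free liquid probably lingers at its edge, only swimmers cross it quickly, and your denominator approaches zero. But remember our order of events. The bubble entered a suspension that was already there, so the liquid touching it contains both strains. Go ahead as usual. Measure densities in narrow rings from the bubble's edge, scale each strain to its distant level, and divide swimmers by non-swimmers. Values above one show swimmer enrichment.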